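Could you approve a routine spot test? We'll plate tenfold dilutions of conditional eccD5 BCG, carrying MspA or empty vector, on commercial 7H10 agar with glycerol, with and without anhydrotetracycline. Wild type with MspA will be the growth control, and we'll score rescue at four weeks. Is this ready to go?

You're lowering a barrier in handicapped cells, on a recipe developed for cells with that barrier intact. Normally harmless ingredients can then become inhibitory. Your agar contains copper and zinc, which MspA probably admits faster than cells low in ESX-5 can detoxify them. Sparse spots could make you dismiss a real rescue.

I'd add a step first. In the equivalent M. tuberculosis strain, either metal alone inhibits at its 7H9 broth level, so copper-free plates may not help. Iron is tolerated. Sensitivity can show without repression, yet wild type with MspA looks healthy.

Whether BCG on agar behaves likewise is uncertain. Test rescue in broth mixed without copper, zinc or albumin, with separate add-backs of each sulfate hydrate at 1 mg/L. Compare porin and empty-vector strains both repressed and unrepressed. If either metal slows the porin strain, pour your plates from individual ingredients and leave both out.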